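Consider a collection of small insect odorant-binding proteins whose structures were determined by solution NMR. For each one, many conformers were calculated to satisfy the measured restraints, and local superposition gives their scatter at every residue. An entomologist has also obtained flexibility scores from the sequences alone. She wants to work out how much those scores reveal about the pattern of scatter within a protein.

Loops tend to move more and carry fewer restraints, so write scatter = secondary structure class mean + remainder. A score tracking only the first term already correlates with scatter. Removing disorder and chain-end effects does not remove that term.

Added skill therefore means outperforming class alone. Encode sequence-predicted helix, strand and coil as b = 1, 2 and 3. Per protein, compute d = ρ(score, scatter) − ρ(b, scatter), using tie-averaged Spearman correlations. Require a positive median d and a significant Wilcoxon signed-rank test.

Restraint-dependent scatter also limits agreement, so judge ρ against structure-based simulation, which reaches roughly 0.7.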